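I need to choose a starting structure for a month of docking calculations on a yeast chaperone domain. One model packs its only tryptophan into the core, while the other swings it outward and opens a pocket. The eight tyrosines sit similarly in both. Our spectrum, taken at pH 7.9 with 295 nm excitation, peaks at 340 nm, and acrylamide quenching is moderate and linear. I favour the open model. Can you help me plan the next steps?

Hold off on docking until you know which residues produced that spectrum. Tyrosines in some proteins have pKa values of 7-8, so one of yours could be half ionized. Tyrosinate is excited at 295 nm and emits at 340-345 nm, which could make the closed structure look open. Your quenching slope would then average the emitters and could be too high or too low.

Start by making a variant without the tryptophan and scanning it beside the original, matching concentration, buffer and settings. Negligible emission means your evidence for the open model stands.

A substantial band means you need a selective probe. Express the domain with 7-azatryptophan in a tryptophan auxotroph, excite at 310 nm and collect near 380 nm. Verify normal chaperone activity and the absence of that band in unlabelled protein.

Then fit the anisotropy decay to r(t) = r₀exp(−t/θ). A correlation time θ near 1 ns indicates a mobile side chain, while one matching whole-domain tumbling indicates a fixed one. Mobility favours the open model without proving exposure, so keep both if the result is ambiguous.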